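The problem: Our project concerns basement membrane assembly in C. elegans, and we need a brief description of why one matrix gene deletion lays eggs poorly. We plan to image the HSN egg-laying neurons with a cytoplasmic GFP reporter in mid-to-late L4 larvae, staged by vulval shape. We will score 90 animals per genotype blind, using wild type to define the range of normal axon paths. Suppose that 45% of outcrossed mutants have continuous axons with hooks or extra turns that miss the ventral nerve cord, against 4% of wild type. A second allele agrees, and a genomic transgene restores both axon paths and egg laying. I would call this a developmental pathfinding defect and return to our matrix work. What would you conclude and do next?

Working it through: The word carrying the most weight in your description is "developmental," because you are inferring how the axons grew from where they lie afterward. A matrix mutant could plausibly let an axon navigate correctly and then fail to hold it in place as the animal grows and bends. That would be a maintenance defect, and both the second allele and the rescue would look just the same.

Does that account fit your animals? From what is known of HSN, its axon grows ventrally around the L2 to L3 stages and completes its anterior extension during L4. You are therefore looking shortly after outgrowth, before adult growth and the strain of egg laying. Slippage would have had little time to affect nearly half the animals. It would also most naturally leave a broadly correct route with displaced stretches, whereas hooks and extra turns that miss the cord are what a misdirected growth cone would leave. Breakage followed by regrowth could produce wandering paths, but you describe continuous axons, and the whole sequence would have to finish within that same short interval. Very early displacement cannot be strictly excluded, but it is clearly the weaker explanation.

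A general developmental delay does not fit either, since you stage by vulval shape and delay would give short axons on the normal route. The reporter and scoring criteria are covered by the blind wild-type comparison, and 45% against 4% with 90 animals each is far beyond sampling noise. Outcrossing, the second allele and genomic rescue make a background mutation very unlikely.

I would therefore draw your conclusion with good confidence. Write that the gene is required for normal developmental pathfinding of HSN axons, and that this defect probably contributes to the poor egg laying. "Contributes" suits the evidence because the transgene would also restore any matrix function around the vulva and its muscles. A brief description needs no further experiment, so go back to your matrix work.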